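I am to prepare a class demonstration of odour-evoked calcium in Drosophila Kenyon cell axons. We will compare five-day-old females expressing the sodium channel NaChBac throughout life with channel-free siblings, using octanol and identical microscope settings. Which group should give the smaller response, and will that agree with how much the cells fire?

Calcium is an indirect report, and indirect reports can stay normal when a substitute process fills in for the missing one. That is the trouble after four days of adult-only NaChBac: axonal responses recover, probably through slow depolarisations and local compensation, while spikes stay nearly abolished.

To mislead me about direction, the substitute would have to restore the signal. My flies are five days old, but their expression is lifelong, and under that condition the recovery is not seen. Axonal calcium is reduced and spiking is nearly abolished, so both point the same way. I will image the lobes as planned and tell the class to expect smaller responses with NaChBac, in keeping with its suppression of firing.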